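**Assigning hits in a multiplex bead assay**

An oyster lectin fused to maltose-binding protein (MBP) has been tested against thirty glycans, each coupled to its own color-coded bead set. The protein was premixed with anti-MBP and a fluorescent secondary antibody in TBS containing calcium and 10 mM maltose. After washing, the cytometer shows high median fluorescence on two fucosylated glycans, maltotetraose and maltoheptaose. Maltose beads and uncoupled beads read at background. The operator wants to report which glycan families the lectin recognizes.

The maltose beads are dark while the longer maltodextrins are bright, which is the pattern expected from a partly blocked MBP tag. Leave those two hits unassigned for now.

**Likely cause.** Although 10 mM maltose is about 10,000 times its Kd, the longer chains bind MBP more tightly. Crowded bead surfaces and antibody-linked proteins probably strengthen attachment further. Maltotriose competes roughly six times better, with a Kd near 0.16 µM against 1 µM for maltose.

**Remedy.**

1. **Replace the maltose with 10 mM maltotriose.** This is the change that matters most. Use TBS at pH 7.4 with 0.1% BSA, and retain the calcium.
2. Hold the fusion in this buffer for 15 minutes before adding beads. Antibodies can still be premixed. Any added later must also be diluted in the maltotriose buffer.
3. After binding, wash twice with 0.01% Tween-20 in buffer and once without detergent, including 1 mM maltotriose each time. Resuspend in the last wash buffer for reading.
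4. Process MBP alone with and without maltotriose, at the fusion's molarity and with identical detection. Maltodextrin beads, particularly the longest chains, should go from bright to background.
5. Verify that the antibody detects sugar-loaded MBP, since failed detection would mimic successful blocking.
6. If the blocked tag still binds, reduce the protein or increase the maltotriose in the washes.
7. Accept only glycans that are positive in every fusion replicate and negative with the blocked tag.

**Cautions.** Support for this recipe is limited and comes from slides in PBS, and the wash concentration is especially uncertain. Step 4 tells you whether it works on beads in TBS. Maltotriose can also inhibit a true glucose or α-glucan binder, so investigate that possibility with a different tag or with cleaved, repurified lectin, allowing for losses from incomplete cleavage.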